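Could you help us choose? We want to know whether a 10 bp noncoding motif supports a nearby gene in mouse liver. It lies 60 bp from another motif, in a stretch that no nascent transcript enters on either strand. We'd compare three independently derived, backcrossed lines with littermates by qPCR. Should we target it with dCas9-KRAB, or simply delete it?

Stray edits would be most people's concern, but agreement among your independent, backcrossed lines would answer that. The subtler issue is an intervention disabling something besides its target, which then gets the credit. Irradiating mice that lack the enzyme iNOS to replace their marrow, for instance, can also spoil lymphocyte recruitment, imitating weak proliferation.

Deletions can do this by removing termination signals on either strand, so that overlooked promoters transcribe into neighbours, even divergent ones. That normally calls for stranded coverage in both genotypes. But it requires a transcript that would have ended in the missing DNA, and none reaches yours.

Make the deletion, since KRAB silencing would spread over both motifs. Sequence each allele as usual, and run your qPCR as planned.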